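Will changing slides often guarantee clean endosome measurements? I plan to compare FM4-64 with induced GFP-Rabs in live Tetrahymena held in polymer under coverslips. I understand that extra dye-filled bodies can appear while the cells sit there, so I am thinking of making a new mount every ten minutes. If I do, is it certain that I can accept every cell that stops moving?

No. Earlier replacement is the first thing to try, but no interval is guaranteed. Without it, you risk counting apparent multivesicular phagosomes as endosomes. On qualitative evidence, these become more common with slide age, especially in polyethylene oxide.

Keep checking the dye channel and noting mounting times. Compare an aging slide with fresh mounts of the same labeled culture. If the bodies increase only on the aging slide, retire slides before they become common. If that proves impractical, select cells with few or none, and, since this may not improve accuracy, report overlap with and without selection.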